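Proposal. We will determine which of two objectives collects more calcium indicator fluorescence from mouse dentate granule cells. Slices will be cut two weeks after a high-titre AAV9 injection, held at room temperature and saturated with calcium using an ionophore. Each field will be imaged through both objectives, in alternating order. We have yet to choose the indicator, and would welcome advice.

Review. The sensor will be expressed in living neurons, and labels can change their hosts, much as some actin markers change the crawling speed of fly cells. Here, heavily expressed GCaMP6s or jGCaMP8s can cause generalized seizures, usually after six to eight weeks. For chronic dentate imaging, that is reason to prefer the less sensitive GCaMP6f.

To mislead you, though, altered excitability would have to enter your result. Your result is a ratio between two lenses viewing the same cells, with fluorescence set by the ionophore and not by firing. Even if those cells have become more excitable, neither lens gains an advantage.

Use your usual green indicator, and GCaMP6s will do. Match the illumination at the sample, subtract background, and calculate the brightness ratio for each field.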